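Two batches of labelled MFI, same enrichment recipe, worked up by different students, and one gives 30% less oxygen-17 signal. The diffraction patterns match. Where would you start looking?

I'd start with how each student washed, dried and calcined the powder, because my best bet is that one batch lost label to ordinary water. Hot washing, sitting wet over a weekend, drying damp powder in a hot oven and especially calcining in room air can all exchange framework oxygen without changing the diffraction pattern. Even pure-silica MFI exchanges in water at room temperature, because a little enters the pores and Si-O-Si bonds break and re-form. Days of stirring could account for your whole gap, though a quick rinse is unlikely to. Ask them separately what they actually did, including times, temperatures, stirring and bed depth.

Before remaking anything, check that the difference is real per gram of dry silica. Run TGA on both and normalise the integrals to the weighed rotor contents. Retained template can account for roughly 12% of the mass and water for several percent more, so these plus looser packing could explain much of the gap.

Next, run both back to back with the same short pulse, at your usual recycle delay and at five times that. Differences in water, template or oxygen in the pores can change relaxation. If the integrals converge at the longer delay, the enrichment is fine and you only need to wait longer between scans. Compare integrals rather than heights, and leave out any narrow water peak near 0 ppm.

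If the gap survives those checks, the enrichment really differs, and SIMS can confirm it if needed. Any powder saved before work-up will tell you when it happened. Equal signals there implicate the work-up, while unequal ones suggest a leaking vessel, different agitation or labelled water diluted by damp zeolite or a much-opened bottle. If none was saved, enrich one small batch, keep a portion back and give each student half of the rest.

For future batches, calcine before enriching where possible, dry the starting powder, and weigh the sealed vessel before and after heating to catch leaks. Afterwards, skip the wash or keep it brief and cold, dry promptly under vacuum at room temperature and store in a desiccator. The weaker batch can be re-enriched, or used as it is with about twice the scans.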